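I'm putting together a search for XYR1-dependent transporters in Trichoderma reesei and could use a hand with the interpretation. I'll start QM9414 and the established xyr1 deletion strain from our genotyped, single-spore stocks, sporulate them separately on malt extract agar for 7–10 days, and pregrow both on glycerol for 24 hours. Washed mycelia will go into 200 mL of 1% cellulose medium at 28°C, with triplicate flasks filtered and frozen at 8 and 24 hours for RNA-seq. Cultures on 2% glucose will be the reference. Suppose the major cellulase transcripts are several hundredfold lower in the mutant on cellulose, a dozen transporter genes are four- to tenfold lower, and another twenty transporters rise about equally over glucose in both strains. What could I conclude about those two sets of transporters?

The obvious reading is that the dozen transporters need XYR1 for full expression on cellulose, while the twenty rise independently of it.

Parental cells in the mutant flasks could undermine that by supplying transcripts and hiding real dependence. However, you are using genotyped, single-spore stocks grown separately, and the cellulases provide an internal check. A several hundredfold drop limits induced parental material to roughly under one percent of the RNA. That is far too little to make twenty transporters look equally induced, and it would barely alter a four- to tenfold difference.

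So the reading holds, provided the triplicates agree. The dozen are your XYR1-dependent candidates. That dependence may be direct or indirect, since the mutant also releases little sugar from cellulose, and promoter binding assays would help separate the two. The twenty do not need XYR1 for their rise under these conditions, which may reflect relief from glucose repression or carbon limitation. Prioritize the dozen for functional follow-up.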